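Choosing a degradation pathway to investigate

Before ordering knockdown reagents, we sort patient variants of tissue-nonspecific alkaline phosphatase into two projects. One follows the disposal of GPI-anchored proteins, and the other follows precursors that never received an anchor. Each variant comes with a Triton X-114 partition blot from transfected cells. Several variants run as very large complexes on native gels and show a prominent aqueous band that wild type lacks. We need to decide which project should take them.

Most people would assign the variants with aqueous bands to the precursor project. However, large complexes may be aggregates, and these can remain aqueous with their anchors attached. The knockdowns could then target the wrong pathway. Settle anchoring first.

1. Make 2% Triton X-114 for lysis and 0.1% for washing, both in PBS at pH 7.4. Lyse a 35-mm well in 400 µL for 30 minutes on ice, then clear for 2 minutes at 16,000 × g and 4°C. Keep an aliquot for a native comparison.
2. Denature the unfractionated lysate, so that the aqueous pool is included. For each reaction, leave 120 µL with 120 µL of 6 M guanidine hydrochloride for 45 minutes at room temperature.
3. Dilute with 150 µL lysis solution and 1,000 µL wash. Do not add enzyme yet, because the remaining 0.5 M guanidine can give a false negative and the same wrong assignment.
4. Remove the denaturant by warming for 10 minutes at 37°C, spinning unchilled for 10 minutes at 21,000 × g, and drawing off the entire top phase. Chill the bottom 50 µL with 550 µL wash until clear. Guanidine is now near 0.04 M.
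5. To test the linkage, incubate for 2.5 hours at room temperature with 8 U phosphatidylinositol-specific phospholipase C, beside a mock digest.
6. Partition again, add 30 µg carrier BSA per phase, and precipitate with methanol/chloroform. Boil in SDS sample buffer and blot equal shares. Read the detergent lanes, as PVDF retains delipidated protein poorly.
7. Send variants depleted by the enzyme to the anchored-protein project. Consider the others for the precursor project only if an endogenous anchored protein shifted. Otherwise, wash once more and verify enzyme activity.

This approach has been tried on few proteins and is not quantitative, so a positive result does not exclude a smaller unanchored pool.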